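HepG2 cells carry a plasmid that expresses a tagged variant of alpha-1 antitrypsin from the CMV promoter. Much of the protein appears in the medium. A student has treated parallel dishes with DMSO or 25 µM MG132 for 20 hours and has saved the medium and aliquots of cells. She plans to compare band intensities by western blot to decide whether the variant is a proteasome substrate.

Measure transgene mRNA in every condition you blot, and interpret the protein change only against it. The reason follows from how a band is produced.

1. Protein is made at t × m, where m is transcript abundance and t is the translation rate constant. It leaves the cell at (d + s)P, where d and s are the degradation and secretion rate constants.

2. Equating input and output gives P = t × m/(d + s).

3. With t and s fixed, the treated-to-control ratio is (m′/m) × (d + s)/(d′ + s), where primes mark treated values.

4. Even a complete block, d′ = 0, makes the second factor only 1 + d/s. If secretion is three times as fast as degradation, that ceiling is 4/3.

5. The first factor can be far below one, because CMV does not protect a transcript from long, high-dose MG132. If mRNA fell to a quarter, the ratio would be 1/4 × 4/3 = 1/3. Secretion, sP, would fall with it. A true substrate would therefore look weaker in both cells and medium.

To obtain m′/m, run construct-specific RT-qPCR and calculate 2^(−ΔΔCt). Include DNase and controls without reverse transcriptase, because plasmid DNA amplifies too. Confirm that reference genes are stable at equal RNA input. Blot lysate, medium and insoluble pellet so that redistribution is not mistaken for loss.

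If mRNA and protein both decline, the blot leaves the question open. Test 1–10 µM for 2–8 hours against vehicle, and select the mildest exposure that accumulates polyubiquitin while sparing viability and transcript. Then follow existing protein in a short chase, summing all fractions. Slower loss with both MG132 and epoxomicin supports proteasomal degradation.

The evidence for this reversal covers one cell line under one harsh treatment, with toxicity not excluded and the mechanism unknown. MG132 raises CMV expression in some cells, so measure the direction in yours. An unrelated reporter in the same vector will help show whether any effect extends beyond this transcript.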